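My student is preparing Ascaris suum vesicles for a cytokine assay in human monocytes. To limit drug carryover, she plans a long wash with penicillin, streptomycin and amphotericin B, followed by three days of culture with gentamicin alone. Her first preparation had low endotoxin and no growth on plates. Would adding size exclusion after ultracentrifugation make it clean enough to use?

A second separation offers only a modest gain. The larger gap is mycoplasma, which can persist on washed gut worms, accompany vesicles through both steps and trigger monocytes through TLR2. Neither of her checks detects it, and she should not trust gentamicin to control it. Have her test leftover medium by PCR.

For the next batch, she should add 10 µg/mL ciprofloxacin to 0.9% saline with penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Seven fresh washes at 37 °C are needed, four lasting 15 minutes and then three lasting an hour. All four drugs must stay in the serum-free RPMI at half those levels, renewed daily for up to three days.

Each day's medium must clear both a dedicated mycoplasma assay and plating before pooling. She should still measure final endotoxin, and processed worm-free medium will help control for drug carryover.

The regimen is not widely validated, so a parallel culture without ciprofloxacin is worthwhile for checking contamination, worm movement and vesicle activity.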